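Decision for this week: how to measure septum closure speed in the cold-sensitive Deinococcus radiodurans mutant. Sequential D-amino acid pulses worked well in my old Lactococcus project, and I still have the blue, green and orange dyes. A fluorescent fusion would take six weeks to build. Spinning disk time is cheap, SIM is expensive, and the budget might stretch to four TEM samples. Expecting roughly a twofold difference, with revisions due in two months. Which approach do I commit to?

Commit to live Nile Red time-lapse on the spinning disk. Sequential pulses need labelled septal fronts, and in D. radiodurans the green D-amino acid BADA labels the outer wall but leaves even growing septa essentially dark. Nile Red diffuses through the membranes and shows septa as they close. A twofold difference should be measurable, and a fusion would consume most of your revision time.

This week, stain exponential cells with 15 µM Nile Red for 15 minutes, rinse and mount on an aerated rich-medium pad. Image every five to ten minutes with one laser at low power, lengthening the interval in the cold. Check that the stage holds your temperature and that imaged cells double normally.

Plot the gap between the leading edges against time and take the slope. Deinococcus septa close like sliding doors, so take small z-stacks and compare similarly oriented cells. Run parent and mutant at both temperatures, aiming for 50 to 100 septa per condition in each of three independent cultures.

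If live imaging fails, your blue and orange dyes may behave differently from BADA, so check each against Nile Red or a spectrally distinct membrane stain. Only if both mark septa, try 250 µM for five minutes each, separated by a wash at the growth temperature and a chase of 15, 30 or 45 minutes, then fix immediately. Lengthen the chases until the fronts are at least 300 nm apart, and swap the dye order once. For septa still open, divide the advance by the time between pulse ends.

If the fronts remain unresolved, book one SIM session. Save TEM for any sign that the mutant's septa are malformed.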